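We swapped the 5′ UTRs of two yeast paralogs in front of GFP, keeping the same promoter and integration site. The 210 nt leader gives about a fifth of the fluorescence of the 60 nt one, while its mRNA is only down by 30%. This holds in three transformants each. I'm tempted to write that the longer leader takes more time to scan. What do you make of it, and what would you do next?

I wouldn't write that yet. You have a solid three- to fourfold drop in protein per mRNA, but a longer scan should mainly delay the first protein. Several ribosomes can scan a leader at once, so steady output needn't fall unless they load less often, queue or get lost. In yeast, an extra 150 nt alone probably costs twofold or less. I'd consider these causes, in order:

1. An upstream AUG is diverting ribosomes. This is my best bet, and nonsense-mediated decay could also explain the lower mRNA. Look in all three frames and mutate any you find, singly and together. If there are none, check for UUG, CUG or GUG in an A-rich context.
2. Structure is impeding loading or scanning. Fold the leader computationally, disrupt any strong stem, then restore pairing with compensatory changes to see whether repression returns.
3. The GFP start codon has a poorer context. Compare position −3, where A is best, and give both constructs the same last six to ten leader bases.
4. A bound protein or short C-rich motifs (UCC, ACCAC) are repressing the leader. Locate the element by replacing successive 40 nt blocks, keeping the length constant. Mutate scattered motifs together, since their effects may add up.

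Inspect the sequences today and make the AUG mutants first. Recovery at unchanged length would largely settle it. I'd also run 5′ RACE on both reporters, since yeast start site selection depends on local sequence and the leaders may differ from those you designed.

If nothing stands out, test length directly by extending the short leader to about 120 and 210 nt with two unrelated, unstructured, AUG-free spacers, preserving the first 45 nt or so and the start context. Exclude UCC and ACCAC from both, because designing against base pairing can enrich them, and their accumulation can mimic a length effect. A similar decline with both would then support a length effect, though a claim about time needs kinetics, such as luciferase appearance in extract. Measure mRNA alongside, and subtract autofluorescence using a strain without GFP.

For now, you can write that "the longer leader reduced fluorescence per mRNA approximately 3.5-fold, consistent with less efficient translation."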